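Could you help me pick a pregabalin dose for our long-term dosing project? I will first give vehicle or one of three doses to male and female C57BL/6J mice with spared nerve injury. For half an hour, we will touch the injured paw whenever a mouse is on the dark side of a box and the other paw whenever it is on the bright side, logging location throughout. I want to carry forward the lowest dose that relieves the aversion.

Fitting one dose-response curve to everyone's total light time could make you discard a useful dose. Vehicle males drift toward the light, while females can lack any detectable drift, diluting the response.

Plot vehicle mice by sex in five-minute bins, then subtract each animal's first-bin percent time in light from its last. Compare doses against vehicle on that shift only where the vehicle mean's confidence interval clears zero on the positive side. Add unstimulated injured mice, since either sex's curve might reflect exploration or habituation. Choose your dose from a qualifying sex, and mark a failing sex inconclusive.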